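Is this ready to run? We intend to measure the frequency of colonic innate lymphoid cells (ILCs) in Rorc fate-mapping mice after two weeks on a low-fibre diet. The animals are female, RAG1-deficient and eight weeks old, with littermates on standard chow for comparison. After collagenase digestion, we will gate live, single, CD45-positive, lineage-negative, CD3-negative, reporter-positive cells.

Your gate names a cell type from a label that another lineage can also carry. That inflates a count whenever the other lineage is present and slips past the exclusion markers. With this reporter, the usual culprits are αβ T cells that have turned down their surface receptor. In mice with normal immunity they can supply roughly 40–80% of the supposed ILCs, and CD5 exclusion is needed to remove them.

Your animals, however, lack RAG1. They cannot rearrange antigen receptor genes and make no mature T cells, so neither diet group has any to leak into the gate.

Run the panel as written, without adding CD5. Process both diet groups together, apply the same gates to each, and report the cells as Rorc fate-mapped ILCs, with one frequency per mouse.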